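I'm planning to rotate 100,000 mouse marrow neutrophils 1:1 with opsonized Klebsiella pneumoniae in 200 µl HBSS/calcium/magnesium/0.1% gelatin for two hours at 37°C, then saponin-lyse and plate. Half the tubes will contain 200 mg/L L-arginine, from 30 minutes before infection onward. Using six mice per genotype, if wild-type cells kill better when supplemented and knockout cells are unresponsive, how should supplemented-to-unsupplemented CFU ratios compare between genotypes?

Each ratio combines what arginine does to the neutrophils with anything it does directly to the bacteria, so I first wondered whether it could suppress Klebsiella on its own and pass for better killing. Your 200 mg/L is only about 1.1 mM, the concentration in RPMI, in which Klebsiella grows readily. Direct inhibition would need far higher concentrations or a substantial pH shift, which a neutral stock avoids. It would also lower counts in both genotypes, so it could not readily explain a response confined to wild-type cells.

The opposite effect is a little more plausible, because HBSS supplies glucose but little usable nitrogen, and Klebsiella can use arginine as a nitrogen source. To hide the wild-type benefit, the extra growth would have to match the extra killing. If arginine halved survival, for example, it would have to add a whole doubling within two hours. That seems unlikely given the lag after transfer and the nutrients already supplied by the opsonin, gelatin and cells. A smaller boost would raise both ratios by roughly the same factor and preserve their order. Bacteria-only tubes with and without arginine would show any such offset.

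You should therefore see a lower supplemented-to-unsupplemented CFU ratio in wild-type cells, below one, with the knockout ratio close to one. As an illustration, if arginine cuts surviving bacteria by 40% in wild-type tubes, the ratios would be about 0.6 and 1.0. Saponin lysis of the whole tube recovers both intracellular and extracellular survivors, so fewer colonies means better net killing. Calculate the ratio within each mouse, which allows for baseline differences in killing, and compare the six log ratios between genotypes.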